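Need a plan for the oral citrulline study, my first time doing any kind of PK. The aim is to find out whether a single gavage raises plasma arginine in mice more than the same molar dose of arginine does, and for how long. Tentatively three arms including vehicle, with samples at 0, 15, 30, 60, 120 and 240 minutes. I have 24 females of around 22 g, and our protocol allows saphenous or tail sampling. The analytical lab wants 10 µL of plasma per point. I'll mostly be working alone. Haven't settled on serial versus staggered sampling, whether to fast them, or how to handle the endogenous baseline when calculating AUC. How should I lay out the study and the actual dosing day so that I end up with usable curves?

I'd sample serially, with eight mice per arm, so each gives its own curve and baseline. Ten microliters of plasma takes about 25 µL of blood, and six draws total 150 µL, nearly 10% of blood volume. Check your protocol's limit, allowing for spillage. If that's too tight, ask whether the lab can accept 5 µL. Failing that, stagger, with a baseline and two or three later samples per mouse, accepting a composite curve.

Build the day around spinning each sample immediately. Mouse blood can lose much of its arginine even on ice, probably through arginase, so tubes left waiting could distort your curves.

For the dosing days:

- Run three mice a day over eight days, one per arm, randomized across cages and dosing order. Practice gavage and bleeding beforehand, and treat day one as a pilot.
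- Remove food three to four hours before each mouse's dose, on the same schedule each day, and return it after the last sample. Leave water available. Overnight fasting is a substantial stress for mice.
- A reasonable dose is 2.85 mmol/kg, which is 500 mg/kg citrulline or 600 mg/kg arginine hydrochloride, in water at 10 mL/kg. Avoid unneutralized arginine free base, which is strongly alkaline.
- Dose at 0, 75 and 150 minutes, taking each baseline just beforehand. This leaves about 15 minutes between bleeds. With a helper processing, you can run six a day, dosed at 0, 5, 10, 75, 80 and 85. Print the schedule and record actual times, including freezing.
- Warm the tail and collect from a small nick into EDTA capillaries, reopening it gently each time. Don't squeeze, because hemolysis can release arginase.
- Keep the centrifuge beside you, spin cold at 2,000 g for five minutes, freeze plasma on dry ice and store at -80 °C. Ask the lab to deproteinize promptly on thawing, since plasma also contains arginase. Request citrulline and ornithine too. Very low arginine with high ornithine suggests conversion in the tube, though dosing also raises ornithine.

Calculate each mouse's trapezoidal AUC over 0 to 240 minutes after subtracting its own baseline, keeping negative values. Make citrulline versus arginine your primary comparison, with day as a block, and use vehicle to show drift from fasting and handling. For duration, report when each curve rejoins vehicle. If arginine is still raised at four hours on day one, consider moving the last sample later for the remaining mice.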